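At 222 nanometres, every helix in a protein contributes to the optical signal used to follow unfolding. Anchor one loose helix, and an analysis allowing only "folded" and "unfolded" can greatly overstate the whole protein's gain in stability, probably because separate transitions blend into one curve. Smooth data can hide a model with too few parts.

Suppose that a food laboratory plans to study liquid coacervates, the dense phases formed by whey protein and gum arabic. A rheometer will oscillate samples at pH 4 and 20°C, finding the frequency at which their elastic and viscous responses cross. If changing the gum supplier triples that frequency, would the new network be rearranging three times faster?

Again one process is presumed, so anything a second contributes gets attributed to the first. Quick flexing of molecules could mislead here as the loose helix does, with the network corresponding to the protein's core.

For this mixture, that is only a suspicion. But in liquids with two relaxation modes, once the fast one's viscosity exceeds roughly a quarter of the slow one's, the crossing can track the fast motion. The inferred time can be tenfold too short, and the suppliers ranked backwards.

To find out, fit both response curves together to two Maxwell components, each describing one relaxation with its own viscosity and time. Check whether two outperform one, and whether the measurements reach low enough frequencies to capture the slower. Then judge the gums by the slower time and its uncertainty.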